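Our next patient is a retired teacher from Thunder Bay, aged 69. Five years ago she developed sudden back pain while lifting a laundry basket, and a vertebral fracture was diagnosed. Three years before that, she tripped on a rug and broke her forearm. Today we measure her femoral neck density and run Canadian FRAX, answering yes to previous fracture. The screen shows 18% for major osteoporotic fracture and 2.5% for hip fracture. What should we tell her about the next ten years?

Scale those numbers for her fracture history before you look at any threshold. For her, that means multiplying major fracture risk by 1.3 and hip risk by 1.7. You may feel that answering yes has dealt with her past, but the calculator never learned that she broke two bones or that one was a vertebra. Those details predict further fractures even after bone density is considered.

Here is the whole procedure. First, make sure your patient is at least 40 and that every fracture happened more than two years before the scan. Newer fractures need a separate recency adjustment.

Second, count distinct, clinically diagnosed low-trauma fractures, leaving out the skull, neck, hands, ankles and feet. Note any that were vertebral.

Third, run Canadian FRAX with femoral neck density, answering yes if anything qualified.

Fourth, choose one category. Any two or more fractures earn 1.3 for major fracture and 1.7 for hip. A solitary clinical vertebral fracture earns 1.3 for major fracture and leaves hip risk alone. Everything else stays as calculated, and that includes a single old hip fracture.

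Our teacher has both vertebral and multiple fractures, but we use the 1.3 just once. Her 18% becomes 23.4%, and her 2.5% becomes about 4.3%.

Finally, apply the thresholds of 20% and 3%. She appeared to be under both, and we should tell her that our best estimate is above both.

Keep the original figures beside the new ones, because this correction has only internal validation, mainly in women. The hip factor is rough, and exactly two fractures may add less than it implies. Nor is it established for other countries' models, scores without bone density, or silent vertebral fractures seen only on imaging. If your clinic has follow-up, check each category by dividing observed ten-year incidence, with death as a competing risk, by average predicted risk.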